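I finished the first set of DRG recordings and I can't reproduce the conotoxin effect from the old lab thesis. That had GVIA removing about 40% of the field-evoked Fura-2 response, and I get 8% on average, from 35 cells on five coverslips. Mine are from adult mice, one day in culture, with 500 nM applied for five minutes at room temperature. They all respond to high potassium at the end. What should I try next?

I would check the stimulus first, since 500 nM GVIA for five minutes should block most N-type current. Strong or long field pulses can depolarise cells directly, and long trains can saturate Fura-2, hiding a partial block. Try 1 ms pulses just above threshold, 10 to 20 at 10 Hz, and check that doubling the number clearly increases the response. Lidocaine at a few millimolar should abolish a spike-driven signal, whereas TTX will spare many nociceptors.

Next most likely is lost toxin, as the peptide sticks to plastic and tubing. Use a fresh aliquot at 1 µM with 0.1 mg/mL BSA, added directly to the bath. Keep calcium near 2 mM, because high divalent concentrations slow binding.

Your cells may also differ from those in the thesis, so compare age, species and time in culture, and split your existing data by soma diameter and coverslip. The potassium response shows viability but says little about N-type channels.

For the quickest test, run fresh toxin and vehicle on sister coverslips with both your original and the gentler stimulus. Block with both implicates the old toxin or its delivery, while block with only the gentler one implicates stimulation. If neither works, test the toxin on voltage-clamped calcium currents. Clear block there would suggest that 8% is real for your imaging conditions.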